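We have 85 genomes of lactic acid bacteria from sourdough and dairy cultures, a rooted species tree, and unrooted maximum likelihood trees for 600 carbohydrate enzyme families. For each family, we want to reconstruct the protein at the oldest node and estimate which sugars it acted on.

First root every tree by minimal ancestor deviation (MAD), because the root decides which ancestor you reconstruct.

Two genes i and j have had equal time to diverge from their ancestor a, whichever genomes carried them. With similar rates, the path length d(a,i) is therefore half of d(i,j), making 2d(a,i)/d(i,j) − 1 nearly zero. Choose the root that minimizes its root mean square over all leaf pairs. Unequal rates weaken this argument.

Parsimony reconciliation instead depends on branching order, which transfers and reconstruction errors both scramble. Under heavy transfer its roots drift toward the tips, so your "oldest" protein could be a recent one.

Now reconcile the MAD trees with the species tree and count transfers per leaf. Switch to reconciliation roots only up to roughly 0.05, or 0.1 for nearly error-free trees, using loss/duplication/transfer costs of 1/2/5. These root better than 1/2/3 even when transfer is common, but cannot rescue transfer-rich or noisy families. Reconstruct those ancestors at the MAD root.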